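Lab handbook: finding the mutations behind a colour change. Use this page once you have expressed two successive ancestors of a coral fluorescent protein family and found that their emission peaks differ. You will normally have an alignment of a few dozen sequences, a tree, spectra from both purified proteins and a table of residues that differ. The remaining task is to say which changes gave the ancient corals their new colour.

1. Expand the alignment before ordering mutants. Search genomes and transcriptomes for close outgroups and more members of every lineage, particularly early-diverging ones. This matters most, because thin sampling can fuse several recent gains into one old change, and a misdated residue can still switch the colour.
2. Infer the tree and both ancestors afresh. Your original table may include false entries and omit the real cause, so testing all of it settles little about history.
3. Trace each candidate across the tree and read its posteriors at both nodes. Presence in separate nested clades, with absence from early branches, suggests repeated gains.
4. Repeat the inference on increasingly large subsets. Evidence on this error is too limited to give a safe sequence count, so look for placement that stops moving.
5. Measure the surviving candidates, singly and combined, in the new older ancestor. Repeat the strongest in another reconstruction, since effects can depend on background.
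6. Write "likely cause" only if timing and spectra both support it. Matching colours between old and new ancestors cannot verify timing. Otherwise write "sufficient in this background, with timing dependent on current sampling."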